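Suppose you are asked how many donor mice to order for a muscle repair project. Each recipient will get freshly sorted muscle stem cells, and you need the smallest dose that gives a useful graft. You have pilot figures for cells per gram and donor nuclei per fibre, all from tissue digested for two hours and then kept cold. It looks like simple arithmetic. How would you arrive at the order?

Fix the isolation first, because both figures depend on it. Digestion switches on p38 and JNK within 40 minutes, pushing stem cells towards activation and death before they ever reach ice. Your pilot may therefore overstate the donors needed. What matters most is blocking both kinases throughout and shortening the digest.

Full strength means 10 µM SB202190 for p38 and 2.5 µM SP600125 for JNK, added that day from DMSO stocks. Harvest into HBSS with 0.2% BSA, antibiotics and one-tenth-strength inhibitors. Mince in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with inhibitors at full strength.

Incubate at 37 °C, shaking gently every ten minutes. At twenty minutes, let the pieces settle and draw the upper phase into ice-cold HBSS/BSA with full-strength inhibitors. The pieces get twenty more minutes in fresh solution.

Now pool, filter at 40 µm and spin at 300 × g for ten minutes. Lyse red cells for ten minutes, wash, and stain on ice for 45 minutes. Sort live cells that lack lineage markers and SCA1 but carry CD34 and α7-integrin. Washes take one-tenth strength, while lysis, staining, sorting and collection take full strength.

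Run a DMSO-only preparation alongside. Your treated cells should show weaker phospho-HSP27 and phospho-c-JUN after digestion, then more Pax7 and Calcr and less Myod1 and Cdkn1a after sorting. Expect better viability, yield and CD34 brightness, with roughly twice as many divided by 48 hours in culture. Fos still rises and PAX7 protein still drops initially. If release is poor, use a time course to find the shortest adequate digest.

The engraftment evidence is thin, and the short digest's own contribution is untested, so measure your own dose response. Then multiply dose by recipients, divide by the new yield per donor, and place your order.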